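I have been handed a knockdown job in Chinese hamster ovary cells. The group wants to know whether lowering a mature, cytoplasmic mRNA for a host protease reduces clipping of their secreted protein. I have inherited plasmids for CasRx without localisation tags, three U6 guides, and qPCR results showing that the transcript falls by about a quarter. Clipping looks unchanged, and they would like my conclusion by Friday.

Writing "protease irrelevant" would mistake feeble knockdown for a biological answer. U6 guides mostly stay nuclear, away from this mRNA. I need them capped and exported.

I'll keep untagged CasRx and build a cassette with the human U1 promoter (about 400 bp), +1 adenosine, direct repeat, 23-nucleotide spacer, roughly ten native downstream nucleotides and the U1 3′ box. The whole snRNA body goes, including stem-loop 4 and the Sm site that drives re-import.

The evidence is from human cells, so I'll compare promoters here, using identical spacers and separate non-targeting controls, before judging clipping.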